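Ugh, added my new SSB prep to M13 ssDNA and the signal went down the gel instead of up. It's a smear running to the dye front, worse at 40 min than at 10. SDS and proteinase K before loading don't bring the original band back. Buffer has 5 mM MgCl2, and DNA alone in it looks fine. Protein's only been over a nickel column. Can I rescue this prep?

Probably, yes, but it needs more purification, because you almost certainly have a nuclease in the prep. A smear that worsens with time and survives deproteinisation is degraded DNA, and your clean DNA-only control clears the reaction buffer. Host nucleases commonly come through a single nickel column.

1. Try dropping the magnesium first. Most such nucleases need it, while SSBs generally bind well without it. Incubate M13 and protein for 40 minutes with either 5 mM MgCl2 or 5 mM EDTA, then load each with and without SDS and proteinase K. A shift in EDTA that returns to an intact band means you can use the prep for binding assays now. Include M13 with magnesium and protein storage buffer, in case that is the source.

2. To clean it up, use heparin. Load at about pH 7.5 in 50 to 100 mM NaCl and elute with a gradient to 1 M, going higher if needed. Some SSBs precipitate in low salt, so test the dilution on a little first. Anion exchange is a good alternative if yours is acidic.

3. If you only have nickel resin, rebind after removing the imidazole, and wash with 20 column volumes containing 1 M NaCl and 20 to 40 mM imidazole. This also strips host DNA and the proteins riding on it.

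4. If activity persists, add gel filtration in 300 to 500 mM NaCl, which works best if your SSB is an oligomer.

Assay individual fractions before pooling, using M13 with magnesium for an hour at 37 °C, followed by SDS and proteinase K. Pool by lack of degradation, since a nuclease invisible on Coomassie can still destroy your substrate.

If the activity tracks the SSB peak exactly across two different columns, consider a tightly bound partner or intrinsic activity. Otherwise, the fallback is a fresh prep with the high salt wash and heparin step built in.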